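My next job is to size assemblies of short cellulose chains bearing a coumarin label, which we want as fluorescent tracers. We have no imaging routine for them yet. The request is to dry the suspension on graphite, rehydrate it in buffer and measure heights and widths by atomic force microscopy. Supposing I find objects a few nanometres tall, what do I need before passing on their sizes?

Short labelled cellulose dried on graphite is the combination that catches my eye. With a p-nitrophenyl label and about six glucose units, liquid imaging after rehydration gives round, badly tracked features on graphite and measurable sheets on mica, each around 4 nm high. I cannot assume coumarin does the same, but if it does, a believable height would lure me into reporting unreliable widths.

I will begin with freshly cleaved mica and make one comparison. The same batch goes on mica and graphite, and another piece of graphite gets only water. I will dry, rinse and rehydrate all three identically, then image several fields with one probe, rescanning to test the outlines.

Round objects in the blank would stop me counting such objects as cellulose. If they occur only on loaded graphite, I will record a support-dependent appearance and leave them unidentified. No sheets anywhere would send me back to the batch and deposition. Matching sheets would let me use either support. If only mica gives stable sheets, I will size every batch there and report mica-bound, dried and rehydrated dimensions.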